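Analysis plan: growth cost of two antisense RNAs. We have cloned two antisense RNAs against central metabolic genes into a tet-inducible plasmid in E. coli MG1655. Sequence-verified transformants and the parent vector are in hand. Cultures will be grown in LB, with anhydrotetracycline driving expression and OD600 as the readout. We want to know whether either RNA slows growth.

Induction will begin at OD600 0.5. Anhydrotetracycline present from inoculation can slow cells carrying an empty tet vector while sparing plasmid-free cells. An inhibitory RNA could then look harmless beside its impaired control.

At least three independent cultures per plasmid, plus plasmid-free cultures without antibiotic, will start at OD600 0.05. On reaching 0.5, each will be divided between 0.2 µg/mL inducer and solvent, then read half-hourly for four hours within the photometer's linear range.

The endpoint is D = log2(OD at two hours / OD at induction). We will compare ΔD = D(induced) − D(solvent) between each construct and the parent vector. A more negative construct value will indicate inhibition, subject to a microscopy check for filaments.

Interpretation requires overlapping induced and solvent curves for the parent vector. Otherwise, we will reduce the dose or delay induction and reconfirm expression. This check matters because the timing rests on limited evidence from protein expression. Since few doublings remain after induction, a negative result will not exclude a mild cost.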